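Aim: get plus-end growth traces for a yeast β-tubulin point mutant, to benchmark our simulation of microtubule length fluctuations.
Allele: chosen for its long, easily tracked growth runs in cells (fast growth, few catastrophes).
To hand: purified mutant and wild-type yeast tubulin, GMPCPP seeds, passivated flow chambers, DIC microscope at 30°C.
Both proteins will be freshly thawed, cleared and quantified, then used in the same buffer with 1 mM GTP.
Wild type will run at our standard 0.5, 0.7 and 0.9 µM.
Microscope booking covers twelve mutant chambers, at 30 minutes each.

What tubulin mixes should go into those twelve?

Matching the wild type would put four chambers each at 0.5, 0.7 and 0.9 µM. Those concentrations suit a protein that elongates seeds while rarely nucleating by itself. Would the mutant do the same?

It was chosen for fast growth and few catastrophes, which may reflect stronger contacts between subunits or a more stable lattice. Either could also preserve the small oligomers that normally fall apart in solution. GTP and warming to 30°C, supplied to drive growth from seeds, could then drive spontaneous nucleation throughout the mix. Cellular behaviour depends on regulators too, so this is a risk rather than a certainty, but it could affect all three standard concentrations.

What would that do to the benchmark? Stray microtubules would clutter the DIC image and consume tubulin, leaving the free concentration below its nominal value and falling during the recording. Drifting growth rates could then be mistaken for the length fluctuations being simulated.

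Does the preparation prevent this? Clearing removes aggregates left by thawing, but cannot stop new nuclei forming on warming. Passivation limits losses to the glass, but does nothing about assembly in solution. Seeds offer growth sites without suppressing nucleation elsewhere. Fresh quantification and a shared buffer make loading or buffer differences unlikely, yet cannot give the proteins the same usable range.

Going lower has its own cost, since growth may become too slow to measure. However, the simulation can be run at any known concentration, so clean traces matter more than three matched points, and one overlap would still allow a direct comparison.

I would start with four chambers of mutant alone at 0.1, 0.2, 0.35 and 0.5 µM, in the common buffer with 1 mM GTP, looking for unseeded microtubules during each recording. Spread the remaining eight over three concentrations within the range giving steady growth from seeds only. If even 0.5 µM stays clean, use those eight at 0.5, 0.7 and 0.9 µM, working upwards and stepping back if free polymer appears. If all four nucleate, move below 0.1 µM.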